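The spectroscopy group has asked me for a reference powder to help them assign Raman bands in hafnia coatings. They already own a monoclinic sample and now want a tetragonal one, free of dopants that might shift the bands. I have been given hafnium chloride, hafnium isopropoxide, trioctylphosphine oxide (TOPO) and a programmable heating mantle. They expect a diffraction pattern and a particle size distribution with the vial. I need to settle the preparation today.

The usual approach would be to load everything, warm it gradually and cap the temperature at 340 °C, but that would hand them a second monoclinic sample. Crystals probably start forming on the way up, from about 200 °C, where they tend to lengthen into rods. Limiting the final temperature does nothing to prevent this. I need the solvent fully hot before it meets the precursors.

First, I will combine 2 mmol of the chloride (0.64 g) and 2 mmol of the isopropoxide (0.95 g as its isopropanol adduct) in the glovebox. The dry mixture goes into a sealed glass vessel that fits my 100 mL three-neck flask.

Next, I will heat 10 g of degassed TOPO by itself under argon. Either 340 or 390 °C gives the tetragonal phase. The hotter setting makes slightly smaller particles, which this job does not need, so I will use 340 °C.

Once the liquid is there, I will pour in the powder all at once, stirring hard with argon flowing outward. The shield stays up and the outlet vents into the hood, as the vapors are flammable and corrosive. I will try a two-hour hold, taking aliquots because that time is only a starting point. Then I will cool to about 80 °C and wash with acetone.

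Finally, I will collect the X-ray pattern and size a few hundred particles by electron microscopy, keeping the dose low so that the beam does not turn them monoclinic. I expect dots around 4 nm with an aspect ratio near 1.3. A ratio of 2 or above would send me back to the temperature record for the addition. My label must also say that diffraction does not easily distinguish tetragonal from cubic hafnia at this size.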